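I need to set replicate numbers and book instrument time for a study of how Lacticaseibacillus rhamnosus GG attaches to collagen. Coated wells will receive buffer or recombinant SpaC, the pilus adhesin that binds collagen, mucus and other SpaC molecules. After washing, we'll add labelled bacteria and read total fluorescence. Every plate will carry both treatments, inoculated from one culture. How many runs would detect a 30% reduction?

Differences between cultures would normally dominate my planning, but comparing within each plate allows for those. The calculation assumes, though, that the competitor can only subtract binding, and this one has affinity for itself. A reagent like that may add attachment while removing it, leaving a net change near zero. SpaC sitting on collagen could hold passing pili. More replicates would then give me a precise underestimate, and I might report that the covered sites hardly matter.

Pretreating with an organism's own adhesin can leave totals unchanged while creating clumps. Bridging is only a proposed explanation, and I can't assume that it happens with SpaC, so the first booking will be microscope time for three pilot runs. I'll include an unrelated collagen adhesin domain, checked for competition with SpaC, alongside buffer, SpaC and a nonbinding protein at matched molarity. A pilus-negative strain will set the background. I'll score both bacterial numbers and the proportion in aggregates, and test whether SpaC immobilised alone captures only the piliated strain. If the unrelated blocker inhibits specifically, I'll use the variation in that comparison to size the full study.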